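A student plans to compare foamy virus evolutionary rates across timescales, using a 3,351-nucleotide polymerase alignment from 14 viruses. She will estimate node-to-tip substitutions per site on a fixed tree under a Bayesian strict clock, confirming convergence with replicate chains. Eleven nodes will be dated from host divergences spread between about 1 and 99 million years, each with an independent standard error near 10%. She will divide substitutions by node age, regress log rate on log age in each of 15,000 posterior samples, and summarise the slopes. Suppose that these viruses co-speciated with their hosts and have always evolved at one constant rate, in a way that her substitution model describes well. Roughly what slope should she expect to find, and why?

With a constant rate and an adequate substitution model, the expected substitutions per site equal the rate multiplied by the true node age. Dividing by age therefore returns the same rate at every node, and saturation does not depress the older estimates because the model corrects for multiple hits.

Age does appear on both axes, which can create a spurious negative slope: an overestimated age moves a point both rightwards and downwards. The size of this bias is approximately the error variance in log age divided by the total variance in log age. A 10% error gives a variance of about 0.01 in natural logs, whereas ages spread from 1 to 99 million years give roughly 1 to 2. The bias is thus only about −0.005 to −0.01, smaller than the chance scatter of a few hundredths expected with eleven nodes.

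She should expect a slope of approximately zero, because the estimated rate is essentially the same at every timescale.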